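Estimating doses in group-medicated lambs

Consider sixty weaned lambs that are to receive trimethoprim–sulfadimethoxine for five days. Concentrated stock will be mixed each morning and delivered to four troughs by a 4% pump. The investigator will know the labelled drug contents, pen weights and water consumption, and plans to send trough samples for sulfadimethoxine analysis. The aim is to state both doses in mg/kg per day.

Both drugs must be assayed at the trough. Sulfadimethoxine can be close to target while most trimethoprim is missing, which makes the labelled ratio unreliable.

Sample all four troughs before each renewal and 1, 4, 8 and 12 hours later. For each drug, multiply concentration (mg/L) by litres drunk per interval, total the day and divide by the lambs' combined weight. Record an unassayed drug as not determined.

Oral trimethoprim barely reaches the circulation after weaning. Unless the study requires it, use sulfadimethoxine alone through a 10% pump and monitor for occasional large dips.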